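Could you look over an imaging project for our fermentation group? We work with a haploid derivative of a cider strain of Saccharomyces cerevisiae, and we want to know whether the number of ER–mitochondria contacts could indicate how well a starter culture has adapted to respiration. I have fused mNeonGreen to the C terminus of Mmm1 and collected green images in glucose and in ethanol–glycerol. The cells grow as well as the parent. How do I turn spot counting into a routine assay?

Change the reporter before you standardize anything. In laboratory yeast, expect about one cell in four to have tagged Mmm1 spots with no mitochondrion beside them and no detectable ERMES partners. Mmm1 is anchored in the ER, so it can cluster where there is no contact. Healthy growth and believable averages will not warn you. The evidence is limited to the W303 background, so your cider strain needs its own check in both media.

1. Tag Mdm12 or Mdm34 at the C terminus, at its native locus, and add a matrix marker in another colour. This does the most to make the assay trustworthy.
2. Image both channels through the entire cell, spacing slices 0.2–0.3 µm apart.
3. Score each spot slice by slice. ERMES sits on the mitochondrial surface, so accept spots next to the matrix signal. A strain with two labelled subunits lets you choose a distance limit from spots containing both.
4. If you have to keep the Mmm1 strain, add the matrix marker and count only spots within that limit, preferably confirming them with a second subunit. Record the percentage of spots rejected and of cells containing them. Your existing images measure only Mmm1 foci.
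5. Compare the media. Laboratory cells have roughly five or six foci in glucose and nine in ethanol–glycerol, but establish your own baseline. If a batch scores low, inspect mitochondrial shape, spot brightness and protein abundance, since the same protein may be gathered into fewer spots.
6. If you later record movies, verify association in every frame. Accept a new spot after one minute, and accept a merger or split only when it is visible in one plane and each state lasts a minute.

Describe the readout as mitochondria-associated ERMES foci per cell. It does not demonstrate membrane bridging or lipid transfer, and it omits contacts formed by other tethers.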